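A genome researcher naturally assumes that standard repeat-finding software finds the repeats. But it searches for scattered elements and short repeating units. Long arrays of larger units, laid end to end, can escape both searches, leaving a total that is believable and far too low.

Physiologists meet similar trouble when measuring calcium uptake in red blood cells from an indicator's two magnetic resonance peaks. A third form, probably attached to protein, also holds calcium but blurs into the baseline at room temperature. Both methods return tidy answers because what they cannot recognise leaves no obvious gap.

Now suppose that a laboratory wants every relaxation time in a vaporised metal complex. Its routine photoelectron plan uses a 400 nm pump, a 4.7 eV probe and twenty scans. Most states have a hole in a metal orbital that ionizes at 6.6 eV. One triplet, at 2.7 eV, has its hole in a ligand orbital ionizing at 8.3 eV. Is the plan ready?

The probe is the search tool, and that triplet may be the overlooked array or blurred peak. Because ionization tends to leave holes in place, detecting it takes about 5.6 eV. It would probably go unrecorded, and a slow step would be mistaken for an instantaneous one.

Genomes can be searched again, but reanalysis cannot recover electrons never ejected. Before running, calculate each state's gap to the cation with the same hole, particularly for triplets lacking a low singlet counterpart. For gaps near or above 4.7 eV, arrange an extreme-ultraviolet probe, or add transient absorption, which needs no ionization, with the same 400 nm pump.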